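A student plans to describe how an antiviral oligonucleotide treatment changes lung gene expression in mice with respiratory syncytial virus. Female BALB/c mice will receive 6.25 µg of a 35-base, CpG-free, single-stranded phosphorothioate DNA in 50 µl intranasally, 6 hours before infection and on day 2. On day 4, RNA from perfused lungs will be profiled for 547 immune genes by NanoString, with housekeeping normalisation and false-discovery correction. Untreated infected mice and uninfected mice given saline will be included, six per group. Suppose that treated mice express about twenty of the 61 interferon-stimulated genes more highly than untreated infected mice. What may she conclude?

I'll follow the signal from the dose onwards. Some of the 6.25 µg is swallowed or stays in the nose, and the rest reaches the lung, where phosphorothioate DNA persists and enters macrophages and epithelium. Could it switch on interferon-stimulated genes by itself? It lacks the CpG motifs that strongly activate TLR9, and a short single strand is a poor cGAS ligand. The backbone can cause some inflammation, but at roughly 0.3 mg/kg it would have to add measurably, two days after dosing, to genes already induced by infection. I think that is an unlikely main explanation, though no group here excludes it. Even if it happened, it would still be an effect of treatment, which is what she aims to describe.

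The DNA arrives in 50 µl of fluid, which could itself irritate the airways or redistribute virus. I expect that to be modest beside the infection, but giving the infected controls saline on the same schedule would remove the question.

Next come the transcripts. Perfusion removes most blood cells but leaves recruited leukocytes, and homogenisation pools them with resident cells. NanoString then reports abundance relative to housekeeping genes. A higher count could therefore mean more RNA per cell or more cells of a type rich in that RNA. Changes in viral load or timing also feed into this single day 4 snapshot. These affect the mechanism behind the difference without making the difference false.

She may conclude that, in infected mice, the treatment regimen raises day 4 whole-lung expression of about a third of the interferon-stimulated genes measured. That descriptive result stands. She should not extend it to saying that the oligonucleotide strengthens the response to the virus, or that these genes explain protection. The first claim would need an uninfected oligonucleotide group and viral load measurements, and the second would need interferon signalling to be blocked.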